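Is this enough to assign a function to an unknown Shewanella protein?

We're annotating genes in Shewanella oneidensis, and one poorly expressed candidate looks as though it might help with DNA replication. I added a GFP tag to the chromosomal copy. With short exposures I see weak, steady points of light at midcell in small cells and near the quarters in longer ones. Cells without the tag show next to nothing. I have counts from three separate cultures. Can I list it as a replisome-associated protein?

**Accepted answer:** A fluorescent protein does not have to be fused to anything to look immobile. Made at low levels, it can yield steady points in around a third of cells, including at midcell and the quarters, when tag-free cells yield practically none. That could be your entire signal. Not every lab sees this, so find out whether it happens with your GFP and optics.

Start by rebuilding the construct without the candidate's coding sequence, so that the same promoter and translation signals produce plain GFP. Check how its brightness and growth compare. This strain supplies your real baseline, which varies enough that you cannot take it from a paper or another promoter.

Next, find out what you are able to see. Label fork components with established stoichiometries, ideally a single-copy one and another with three or four copies, and see which rise above plain GFP.

Then take replication away. Use washed stationary-phase cells in a salts solution, making sure growth has stopped and your labelled fork components lose their excess. Heat-sensitive replication mutants can mislead, as warming alone may remove foci.

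Score all strains by one rule, keeping lasting and short-lived points apart. Over independent cultures, compare the proportion of cells with lasting points in the fusion (f) and with plain GFP (b). Replicates easily wander by a few percentage points, so you need more than that. Provided the two sources of foci are independent, the proportion with detectable specific foci is roughly (f − b)/(1 − b).

For the positions, divide the combined length of your midcell and quarter windows by the nucleoid length. If they span four fifths of it, chance puts about four fifths of the points inside.

Use your annotation only if the growing fusion surpasses both plain GFP and the non-replicating cells. If its advantage remains after replication stops, it could simply diffuse slowly or stick to DNA generally, and the fork question stays open. If it has no advantage, say that binding was undetected at the copy number you calibrated. You can't quote the raw count as a minimum, nor rule out sparse, brief, or occasional binding.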